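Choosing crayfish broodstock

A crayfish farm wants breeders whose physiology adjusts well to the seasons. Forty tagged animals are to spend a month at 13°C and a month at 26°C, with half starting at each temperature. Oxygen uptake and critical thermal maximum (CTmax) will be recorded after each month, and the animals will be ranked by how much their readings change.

A pooled ranking could reward crayfish for their schedule. Earlier warm acclimation and heat testing may leave CTmax elevated and metabolism depressed after a month of cold, while earlier cold leaves little trace. Warm starters then show too little CTmax change and too much metabolic change. Averaging the schedules merely halves the bias.

Start every animal cold, keeping constant-temperature controls to reveal drift. If both schedules are necessary, allow six to eight weeks after cooling, contrast the schedules at each temperature, and rank within schedule. These untested precautions rest on one fish species, so use those contrasts to check them in crayfish.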